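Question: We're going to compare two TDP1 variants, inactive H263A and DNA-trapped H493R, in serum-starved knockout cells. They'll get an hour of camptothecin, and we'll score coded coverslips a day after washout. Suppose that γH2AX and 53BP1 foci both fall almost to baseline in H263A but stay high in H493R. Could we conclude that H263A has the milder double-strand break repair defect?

Best answer: Ask whether anything besides success could produce both of your signs at once. Indirect tests with a common blind spot will back each other up even when wrong. Formulators meet this when milling a fragile drug with a carrier: thermal, diffraction and infrared tests all suggest a good product although much of the drug is gone, probably through heat and shear. It takes an assay of intact drug to notice.

Your stains both report one signalling pathway, and neither examines whether the DNA is intact. With these variants, that can reverse the order. H263A sheds its foci yet retains more breaks than H493R, possibly because its signalling is impaired, though that is untested and the evidence covers one cell background.

So you could claim only "foci clearance". To rank repair, run neutral comets on both mutants, wild type and empty vector, at the same dose and times as the foci. Compare treated minus vehicle tail moments at 24 hours across three or more independent experiments. If tails outlast foci, check for fragments by premature chromosome condensation, and if those persist too, report unrepaired breaks that foci miss.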